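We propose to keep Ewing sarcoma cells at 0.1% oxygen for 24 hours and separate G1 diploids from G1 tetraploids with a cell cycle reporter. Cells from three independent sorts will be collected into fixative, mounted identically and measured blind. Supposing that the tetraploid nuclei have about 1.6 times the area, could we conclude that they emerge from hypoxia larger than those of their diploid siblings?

Review. I paused over the comparison group, since it shares the treatment, and selecting normal-looking cells does not undo what they have experienced. Diploids recovered from severe hypoxia can develop enlarged nuclei during six to ten further passages, closing the gap with the tetraploids.

Such drift needs living, growing cells, however, and yours are fixed as they leave the sorter. At that point the gate still describes their DNA content, and exposed diploids are expected to have nuclei of normal size. The conclusion would stand, and the ratio would fit a doubling of volume at constant shape. Compare the sibling fractions as proposed.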